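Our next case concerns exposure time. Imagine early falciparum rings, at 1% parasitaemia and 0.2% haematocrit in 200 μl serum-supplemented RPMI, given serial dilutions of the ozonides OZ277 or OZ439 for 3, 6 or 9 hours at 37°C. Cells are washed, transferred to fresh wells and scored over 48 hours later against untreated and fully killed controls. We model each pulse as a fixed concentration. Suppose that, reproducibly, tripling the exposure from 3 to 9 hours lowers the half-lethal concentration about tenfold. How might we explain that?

If killing depended simply on concentration multiplied by time, tripling the pulse would lower the half-lethal concentration threefold. Your tenfold shift means that the long pulse needs only about 30% as much cumulative exposure, so the later hours are doing disproportionate work.

I would first ask whether the concentration really stays fixed, since iron and haem break down ozonides. At 0.2% haematocrit and 1% early rings, there is very little material to consume these fairly stable compounds, so loss over nine hours should be small. It also acts in the wrong direction: decay would make the extra hours less useful and shrink the shift.

Carryover is another possibility, because these lipophilic drugs, particularly OZ439, cling to plastic and cells. Washing and transferring to fresh wells removes the main reservoir. Any remainder would extend every pulse and benefit the short, high-concentration ones most, again narrowing the difference.

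The likeliest explanation is therefore real time dependence in the parasite's response, and your fixed-concentration model is reasonable. Ozonides need activation, mainly by haem from haemoglobin digestion, which is only getting started in early rings. A three-hour pulse generates damage slowly, and much of it can be tolerated or repaired after washout. Over nine hours, damage has time to pass that tolerance threshold, while the rings mature and supply more activator. I would model this as cumulative damage with a lag or threshold and age-dependent sensitivity. Three-hour pulses begun at zero, three and six hours would show how much comes from age and how much from duration.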